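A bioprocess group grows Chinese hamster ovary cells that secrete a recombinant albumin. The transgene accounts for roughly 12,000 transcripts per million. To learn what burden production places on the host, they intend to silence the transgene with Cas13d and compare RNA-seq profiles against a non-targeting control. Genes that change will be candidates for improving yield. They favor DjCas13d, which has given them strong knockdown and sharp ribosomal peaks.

Silencing this message does two things at once. It relieves the secretory load, and it activates Cas13d, which then cleaves host RNAs. More target means more active enzyme, and this transgene supplies over 1% of all messages. Both effects are missing from the non-targeting sample, so the comparison cannot separate them. The unwanted one must be reduced at its source.

That means switching to hfCas13d, even if a little more albumin RNA survives. With such plentiful targets, DjCas13d can alter hundreds of genes despite sharp ribosomal peaks, while hfCas13d tends to reach comparable silencing with much less disturbance.

Evidence for this preference comes from a little human and mouse work and is mixed across labs, so the group should test it in hamster cells. For each enzyme, they should add an untargeted fluorescent protein and divide its targeting-guide signal by its control-guide signal after one to two days. A repeatable ratio under one points to bystander cleavage. At this abundance even hfCas13d may show some, so candidates need confirming with siRNA against the transgene.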